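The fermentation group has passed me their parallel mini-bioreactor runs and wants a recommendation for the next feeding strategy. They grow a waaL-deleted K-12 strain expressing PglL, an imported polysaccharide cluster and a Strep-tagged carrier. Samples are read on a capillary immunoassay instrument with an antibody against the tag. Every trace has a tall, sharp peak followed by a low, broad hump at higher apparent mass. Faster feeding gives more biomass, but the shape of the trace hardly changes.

These traces carry the same information as a blot. The sharp peak should be bare carrier, and the hump should be the unresolved glycoform ladder. Every vessel also shares one chromosome, so comparing feeds cannot reveal a restriction that comes from the host.

K-12 has a candidate for such a restriction. Its broken wbbL stops native O-antigen production, and losing waaL stops diversion into lipopolysaccharide, but the rest of the native cluster is still there. In some systems it holds back conjugation badly, perhaps by competing for precursors or disturbing lipid-linked intermediates. Nobody has established how.

I'll begin by confirming the genotype and quantifying our present strain. With samples diluted into the detector's linear range, I'll subtract the baseline and calculate hump area divided by the sum of hump and sharp peak areas. I need to see that the hump binds glycan-specific serum and is missing from a PglL-free control. I'll also immunostain a WaaL-positive strain carrying the cluster, which checks that the polymer is made, though not that it is transferred.

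If conversion proves high, as it can with those genes retained, I'll move on to feeds. If it is low, my recommendation is to knock out wbbH through wbbL first, using Lambda Red and then excising the cassette. We keep wecA and the precursor supply genes. I'll read through the imported cluster beforehand, since relying on any of the five enzymes would make the knockout harmful.

The next run will then compare old and new strains with the same plasmids, feed and induction. A flask check can start from 1 mM IPTG at OD600 0.6-0.8 and 10-12 hours at 30 °C. Alongside peak areas, I want purified conjugate sugar per litre, because making less carrier can flatter the ratio.

Gains can reach roughly tenfold in flasks, but support is limited and our reactors may differ. Downstream sizing will use our own pilot yield. If both strains convert poorly, I'll investigate glycan supply and the balance of PglL to carrier.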